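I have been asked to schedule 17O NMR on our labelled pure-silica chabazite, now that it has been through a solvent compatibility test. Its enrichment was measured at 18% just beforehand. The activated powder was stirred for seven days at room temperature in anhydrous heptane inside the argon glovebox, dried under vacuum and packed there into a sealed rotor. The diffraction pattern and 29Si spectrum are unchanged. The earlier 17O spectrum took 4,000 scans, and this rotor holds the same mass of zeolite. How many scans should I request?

Most people would simply reuse the earlier settings and request 4,000 scans. Is there any reason to expect less signal?

There would be if the powder had been in liquid water. Even hydrophobic pure-silica zeolites swap framework oxygen with water at room temperature, and a week of stirring can replace up to about half of it in chabazite. Diffraction and 29Si NMR can miss that entirely. I would then have to multiply the scans by 1/(1 − f)², where f is the exchanged fraction.

But this week was spent in anhydrous heptane under argon, and the powder was activated first and packed in the box. Heptane contains no oxygen, and there was no reservoir of water to exchange with. Stirring alone cannot dilute an isotope label.

The enrichment should therefore still be 18%, and the same mass should give the same integrated signal. I will request 4,000 scans with the previous flip angle and recycle delay, and process the spectrum as usual. No trial portion or recalibration is needed.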